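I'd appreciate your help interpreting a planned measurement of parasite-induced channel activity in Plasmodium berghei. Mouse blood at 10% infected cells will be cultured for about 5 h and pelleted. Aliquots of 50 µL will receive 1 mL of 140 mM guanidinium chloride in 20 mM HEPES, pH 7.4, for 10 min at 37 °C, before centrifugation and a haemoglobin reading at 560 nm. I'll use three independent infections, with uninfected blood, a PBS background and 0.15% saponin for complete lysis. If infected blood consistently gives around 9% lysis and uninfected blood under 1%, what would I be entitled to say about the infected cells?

The assay works because guanidinium chloride at this concentration is roughly isotonic, so cells swell and burst only if the solute gets in. Your uninfected blood shows that ordinary mouse red cells largely withstand it for ten minutes.

Infected blood does differ from that control in more than its parasites. It may contain more reticulocytes and stressed bystander cells, and the cultured infected cells may be more fragile. The PBS background deals with fragility, provided you run it on the infected blood itself. For bystanders to explain the result, about a tenth of them would have to lyse specifically in guanidinium while the parasitised cells survived. That is much less likely than lysis of the infected tenth, and a smear of the surviving pellet would confirm it.

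Ten minutes could miss slowly permeable cells, such as young rings, but your numbers leave little room for that. With 10% infected cells, the ceiling is roughly 10% of the haemoglobin, and you would be recovering 9%. A longer incubation could add little from those cells.

The saponin reference needs a little care, because haemoglobin fraction is not exactly cell fraction. Parasites digest some haemoglobin and favour reticulocytes, so the proportion lysed is approximate. Use each blood's own saponin total and dilute it into the linear range, since a saturated reading would inflate the percentage. With that done, these differences affect the exact figure but cannot account for the contrast with uninfected blood.

You would be entitled to say that infection markedly increases red cell permeability to guanidinium chloride, with most infected cells apparently lysing within ten minutes, as expected from parasite-induced new permeability pathways. I would say "most" and avoid quoting exactly 90%. Assigning the effect to a particular channel would need inhibitor or genetic evidence, and a permeability rate would need a time course.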